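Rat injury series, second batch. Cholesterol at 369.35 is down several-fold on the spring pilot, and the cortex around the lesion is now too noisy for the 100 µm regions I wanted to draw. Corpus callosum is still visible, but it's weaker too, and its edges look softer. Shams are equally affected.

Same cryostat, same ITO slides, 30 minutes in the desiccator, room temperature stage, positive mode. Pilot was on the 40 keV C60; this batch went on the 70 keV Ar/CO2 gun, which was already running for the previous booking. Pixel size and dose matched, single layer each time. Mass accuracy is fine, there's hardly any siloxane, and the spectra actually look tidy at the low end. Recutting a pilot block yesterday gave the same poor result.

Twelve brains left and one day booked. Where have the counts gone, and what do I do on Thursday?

The beam change is my best bet, so go back to the 40 keV C60 on Thursday. In a single pass on dried brain, it can give much more 369.35 than Ar/CO2 despite fragmenting more, probably because each impact ejects more material. Gentler Ar/CO2 impacts explain the tidy low masses, and a broader spot would explain the soft edges. The shams and recut pilot block argue against biology or a bad batch.

1. Ask for C60 to be running and aligned beforehand. Load the pilot settings, measure the current and check focus on a grid.
2. Spend the first hour comparing both beams on fresh, adjacent areas of pilot tissue at matched dose. Compare raw cortical counts with the spring data.
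3. If C60 restores the signal, run all twelve with it, mixing shams and injured animals and keeping time under vacuum similar, since cholesterol migrates. Budget about 30 minutes each, covering lesion and contralateral cortex first.
4. If both beams are poor, check a cholesterol film. A weak standard points to transmission or detector settings, while a healthy one points to preparation or charging.

If C60 is unavailable or cortex stays noisy, try water clusters if fitted, since they enhance ionisation and show grey matter well. Smaller Ar/CO2 clusters are unlikely to close the gap, so use them only as a last resort, with summed passes and larger regions. Don't pool intensities across beams, and rerun spare sections from the animals already imaged on Ar/CO2.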